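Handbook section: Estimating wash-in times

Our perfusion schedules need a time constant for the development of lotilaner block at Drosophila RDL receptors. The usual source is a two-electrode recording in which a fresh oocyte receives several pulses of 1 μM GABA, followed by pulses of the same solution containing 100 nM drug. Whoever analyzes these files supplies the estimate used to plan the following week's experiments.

1. Inspect the first drug pulse before fitting anything. Lotilaner arriving with low GABA initially raises the peak to about 130% of control, and only subsequent peaks fall to about 70%. An exponential declining from 100% cannot describe this, so its time constant would mislead.
2. Confirm that GABA was around EC10 or lower, which leaves room for enhancement, and that five 30-second control pulses, one minute apart, were stable.
3. Calculate 100 × test current / corresponding last-control current for every peak and pulse end. Keep pulses separate, because averaging cancels enhancement against block.
4. Check matching recordings with fipronil, which should inhibit immediately, and the pure inactive enantiomer, which should stay within about 10% of control. These help exclude delivery artifacts.
5. Base the schedule on when inhibition appears and levels off, typically the second pulse. Do not convert that delay into a binding rate, since the current reflects opposing effects.
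6. Obtain potency from separate, preincubated cells, because this early plateau understates their block.

Evidence for the overshoot is narrow, so recheck whenever the drug, receptor or concentrations change.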